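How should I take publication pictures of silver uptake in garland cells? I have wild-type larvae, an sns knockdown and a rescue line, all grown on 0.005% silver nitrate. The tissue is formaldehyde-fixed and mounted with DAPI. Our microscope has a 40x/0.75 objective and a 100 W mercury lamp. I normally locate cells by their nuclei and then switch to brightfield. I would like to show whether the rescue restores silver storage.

Give every cluster a deliberate, timed UV exposure before its brightfield picture. Silver inclusions can start out yellowish and hard to see, and light through the DAPI cube makes them permanently brown. Hunting for nuclei delivers an uncontrolled dose, so a rescue cluster that you lingered over could look better than it really is.

Using fresh slides, locate and focus the cells by transmitted light. With the lamp warm and your 40x in place, open the DAPI shutter for 10 seconds, close it, and take a brightfield focus stack. Do this for all three genotypes, including apparently blank cells. Leave the attenuation and field diaphragm unchanged, and don't let exposed areas overlap. Lock the camera settings on a wild-type cluster that you have already browned.

Ten seconds isn't a proven optimum. Check a spare wild-type sample at 0, 5, 10, 20 and 40 cumulative seconds, and use the earliest point after which nothing darkens further. Also expose cells from silver-free larvae, which should lack brown granules. Avoid reporting darkness as an amount of silver, because that relationship hasn't been established.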